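When you test an antibody-targeted virus or particle in animal cells engineered to express a human receptor, the parental line may not be the receptor-negative control it seems. In hamster kidney-derived J cells, an EGFR-targeted herpes simplex virus replicates without human EGFR, and the anti-EGFR antibody cetuximab cuts that yield to background. For this virus, expect unblocked yields without human EGFR on the order of 1% of those with it. Calling that residual nonspecific overlooks a blockable signal, which matters when you estimate nonspecific entry or report selectivity.

The virus probably enters through the cells' own hamster EGFR. Consistent with this, an antibody against human EGFR stains parental J cells.

Run both parental and engineered cells with and without a blocking antibody, ideally the free form of your targeting antibody, since a different one could miss the host receptor. For the EGFR-targeted virus, use 83 µg/mL cetuximab for 1 hour before exposure, during the 1.5-hour exposure, and for 24 hours afterward. Include an equal amount of isotype antibody, and stain the parental cells for the receptor. If the parental signal drops with the blocker only, it has a specific endogenous target, probably the host's version of the receptor. If it drops with both antibodies, suspect a nonspecific antibody effect. Naming the target with certainty takes a knockdown or knockout.

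Before using blocked engineered cells as a numerical background, check that the block is complete: inhibition should plateau as you add blocker, and the remaining signal should approach that of an agent bearing an irrelevant antibody. An incomplete block could introduce more error than the small parental residual does. If the block is complete and specific, subtracting blocked from unblocked signal within each line is the first thing to try. The difference measures delivery only if your readout is proportional to delivery, which virus yield need not be.

Don't assume that the J-cell behavior carries over to other targeting antibodies, other host lines such as CHO, or non-replicating particles. Check each combination first.

The usual comparison with parental cells is still right for measuring the gain from adding the human receptor, or for showing that this receptor drives most infection. If that is your question, use it. If you want to call the parental signal nonspecific, block the parental cells first. Keep an unchanged signal as background only if the blocker works in the engineered line and is either your free targeting antibody or known to block the host receptor. If it drops with the blocker but not the isotype, report the blockable signal as specific, probably through the host receptor.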